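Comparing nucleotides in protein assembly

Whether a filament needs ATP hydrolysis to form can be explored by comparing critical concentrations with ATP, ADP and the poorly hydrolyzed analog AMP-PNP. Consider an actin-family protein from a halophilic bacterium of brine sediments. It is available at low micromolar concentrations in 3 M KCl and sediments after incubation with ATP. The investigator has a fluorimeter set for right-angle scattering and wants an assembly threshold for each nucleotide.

The comparison is meaningful only once polymer is known to be visible. Conventional actin brightens within minutes, but a halophilic homolog can assemble enough to pellet while leaving scattering unchanged. Simply adding each nucleotide could thus make all three appear ineffective.

Macromolecular crowding can supply the missing signal, probably through bundling. Begin with the top protein concentration and 3 mM MgATP, in the presence and absence of 17.6% PEG 8000. Run ADP and protein-free mixtures in parallel. Choose a PEG level that separates ATP clearly from these controls without crystallizing KCl, or use none if the signal is already good.

Incubate a concentration series for each nucleotide for three hours at 37 °C, and measure at 315 nm, checking that later readings agree. Subtract the corresponding blanks and fit I = b + m·max(0, C − Cc). Here C is total protein and Cc is the point at which baseline b gives way to slope m. A flat series yields no Cc.

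These conditions derive from a lone haloarchaeal example, and PEG can alter assembly itself. Verify each apparent threshold by sedimentation without PEG.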